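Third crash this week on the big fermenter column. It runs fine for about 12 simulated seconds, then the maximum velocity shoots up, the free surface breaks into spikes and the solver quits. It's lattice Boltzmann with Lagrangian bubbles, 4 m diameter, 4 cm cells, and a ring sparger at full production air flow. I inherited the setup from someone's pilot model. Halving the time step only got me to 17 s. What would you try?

My best bet is that production gas flow is entering through a pilot-sized injection region, overloading a few cells and destabilising the bubble coupling. A smaller time step would only delay that. Save frequent output just before the crash and find where the velocity first jumps.

1. If it starts at the sparger or in the plume, look for local gas fractions above roughly 30%. Spread injection over the full ring and several cells deep, reduce the bubbles per parcel, and ramp the air over 20 to 30 s.
2. If it starts at the surface, check that bubbles are removed there and that the swollen liquid has room. Try headspace of 40 to 50% of the liquid height.
3. If it starts in fast bulk flow, keep the lattice velocity below about 0.1. For 4 cm cells and 4 m/s peaks, that means 1 ms or less. Confirm that LES is on, with a Smagorinsky coefficient of around 0.1 to 0.17.

If you use parcels, check the inherited third-law coupling exponent too. A value of 1 suits a pilot, but here can concentrate too much force in single cells. If smaller parcels aren't enough, try 0.9. Lowering it weakens circulation, sharply at M-Star's usual default of 0.5, so validate against measured circulation and holdup even if kLa looks plausible.

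A run at quarter flow is a useful check on gas overloading. If the real column runs above about 5 cm/s superficial velocity and these fixes fail, move to an Euler-Euler model, which is better suited to dense, churning flow.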